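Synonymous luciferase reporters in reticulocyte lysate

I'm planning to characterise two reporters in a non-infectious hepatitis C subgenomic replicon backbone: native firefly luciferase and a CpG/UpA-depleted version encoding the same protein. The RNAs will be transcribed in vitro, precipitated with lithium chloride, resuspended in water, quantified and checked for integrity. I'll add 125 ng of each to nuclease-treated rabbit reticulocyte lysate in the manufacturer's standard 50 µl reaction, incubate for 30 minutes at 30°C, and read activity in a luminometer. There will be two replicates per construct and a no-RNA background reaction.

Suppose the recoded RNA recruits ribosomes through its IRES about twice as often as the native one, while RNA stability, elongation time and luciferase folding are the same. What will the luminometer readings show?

Let's imagine that we get nearly equal readings and wrongly conclude that recoding does nothing, even though both RNAs were intact and the blank was dark. Working backwards, which step could have erased a twofold difference without those checks noticing?

The first candidate is the lysate running at capacity. If both RNAs had tied up all of some limiting factor, better recruitment would buy little extra protein. So we put numbers on it. We have 125 ng in 50 µl, or 2.5 µg/ml. A replicon of roughly 8 to 10 kb weighs about 3 million daltons, which gives us roughly 0.04 pmol, or a little under 1 nM. Ribosomes are present at roughly a hundred times that concentration or more, and standard reactions commonly take a microgram or two of much shorter RNA. Even allowing for a second IRES in the backbone, we would need far more template before saturation became likely.

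Next we ask whether the clock could hide the difference. Luciferase takes several minutes to be synthesised and folded, so neither reaction gives light immediately. But we have stipulated the same elongation and folding, so both lose the same part of the 30 minutes, and the lysate should remain active throughout. The lag lowers both totals and leaves their ratio alone. The same protein also gives the same light per molecule, and equal masses of these equal-length RNAs contain essentially equal numbers of templates.

Neither route to a false answer looks likely, so we should see about twice as much background-subtracted light from the recoded RNA as from the native one, with both far above the no-RNA reaction. The duplicates will scatter somewhat around that ratio, but the extra initiation should carry through to the luminometer essentially in proportion.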